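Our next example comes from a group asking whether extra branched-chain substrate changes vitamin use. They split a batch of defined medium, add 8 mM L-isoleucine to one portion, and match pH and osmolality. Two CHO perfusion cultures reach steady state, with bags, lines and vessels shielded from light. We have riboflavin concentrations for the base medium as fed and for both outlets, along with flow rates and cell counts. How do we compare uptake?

These numbers arise from a simple balance. Medium carries riboflavin in, cells take some, and the remainder leaves in the harvest. At steady state, the gap between inlet and outlet tells us what the cells removed, provided that little disappears by other routes.

When would sharing one inlet value mislead us? It would if the supplement destroyed the vitamin beforehand. Millimolar keto isoleucine can deplete riboflavin in fresh medium, and with that additive you must assay each finished feed or risk crediting the cells with a chemical loss.

Now look at what went into this bottle. It was L-isoleucine, the ordinary amino acid, already a standard ingredient of the medium. Nobody added a keto acid, and the two portions were handled alike. The base medium is therefore a reasonable inlet value for both.

So we proceed normally. For each reactor, subtract its outlet concentration from the shared inlet, multiply by its perfusion rate, and divide by its viable cell density. That is q = D × (Cin − Cout)/Xv. Compare the two rates, allowing for assay and counting error.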